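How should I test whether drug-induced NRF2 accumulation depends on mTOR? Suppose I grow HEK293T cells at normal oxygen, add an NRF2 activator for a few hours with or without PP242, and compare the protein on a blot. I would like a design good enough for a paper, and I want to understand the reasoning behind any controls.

Compare several ways of inhibiting mTOR. In your system, PP242 prevents NRF2 accumulation, whereas Torin1, rapamycin and deprivation of serum and amino acids leave it intact. PP242 alone can therefore send you after a mechanism the others do not support. Results are not uniform across labs, so establish what your cells do.

1. Set up vehicle, your usual PP242 dose, 250 nM Torin1, 20–100 nM rapamycin and deprivation in parallel. Give each four hours with or without activator, holding oxygen constant. Torin1 is the key comparison because it also targets the active site, while rapamycin and starvation may inhibit only partly.
2. In independent repeats, blot NRF2 and a loading control. Add phospho-S6K1 and phospho-4E-BP1 for mTORC1, and phospho-AKT Ser473 for mTORC2. These verify inhibition but cannot tell you what caused an NRF2 change.
3. Calculate induction as normalized NRF2 with activator minus normalized NRF2 without, and compare each treatment with vehicle.
4. Titrate PP242 and Torin1 until Torin1 lowers all three markers at least as far. Include Torin1 doses severalfold above those that erase the bands, because an empty lane can conceal residual activity.

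Why do the drugs disagree? Most likely PP242 acts on something besides mTOR, but the responsible target has not been established. Alternatively, it may suppress mTORC1-dependent 4E-BP1 phosphorylation, and thus NRF2 translation, more completely. The cause is unsettled, and you need the comparison either way. The titration helps to distinguish the two possibilities.

Limit your claim to NRF2 protein at about four hours, since longer inhibition and target genes may behave differently. If only PP242 blocks induction, write that the effect is probably off-target. If neither drug blocks it with the markers nearly gone, write that no mTOR requirement was detectable under these conditions. If both block it as the markers fall, proceed to genetic confirmation.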